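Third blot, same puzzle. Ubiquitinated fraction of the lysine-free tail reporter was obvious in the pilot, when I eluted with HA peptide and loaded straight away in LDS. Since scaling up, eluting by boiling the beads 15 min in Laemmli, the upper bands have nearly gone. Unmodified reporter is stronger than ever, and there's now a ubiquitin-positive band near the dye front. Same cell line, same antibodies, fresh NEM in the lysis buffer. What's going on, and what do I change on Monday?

You're most likely cleaving ubiquitin off during elution. Without lysines, it is probably attached through a serine or threonine ester, or a cysteine thioester. Prolonged boiling in reducing Laemmli can break these, giving more unmodified reporter and free ubiquitin near the front.

On Monday, return to HA peptide, using two 20 minute elutions at 0.5 to 1 mg/mL, near pH 7 and at room temperature. Load promptly in LDS without heat or reductant, and boil one aliquot in Laemmli to confirm the cause.

To identify the linkage, treat other aliquots with 100 mM DTT or 0.1 M NaOH for 20 minutes at 37 °C, neutralising before loading. DTT cleaves thioesters, alkali cleaves both ester types, and N-terminal ubiquitin survives either.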